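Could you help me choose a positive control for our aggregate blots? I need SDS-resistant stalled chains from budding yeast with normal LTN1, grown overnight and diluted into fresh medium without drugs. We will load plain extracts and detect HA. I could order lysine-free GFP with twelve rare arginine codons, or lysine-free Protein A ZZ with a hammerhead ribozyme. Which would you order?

Both depend on substitutions meant to block a modification while leaving the protein otherwise sound. That often fails, because the same residues can be needed for something else. In phospholipase D1, alanine at one phosphorylation site reportedly abolishes even resting activity, for unknown reasons, whereas glutamine preserves it.

You want to lose ubiquitylation by Ltn1 while preserving the amount of carrier. If both go, your control lane may show no aggregates, and you could spend weeks troubleshooting a perfectly good blot.

Reasoning alone won't identify the tolerant protein, but GFP is known to accumulate poorly without lysines, possibly because it misfolds. Its rare-codon version gets Rqc2's alanine-threonine tails without showing aggregates in plain extracts. ZZ stays abundant and gives conspicuous aggregates on ribozyme-cleaved mRNA, so order that. The evidence is qualitative and doesn't separate carrier from stall, so retain both.

Replace its lysines using yeast-preferred arginine codons, and keep the tag and junctions lysine-free. Include stop-codon versions with and without lysines, which should give matching bands. Spin lysates at about 1,000 g for five minutes, since 16,000 g pellets the aggregates. Then transfer the whole gel, stack included, and look for a slow smear well above the tailed chains.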